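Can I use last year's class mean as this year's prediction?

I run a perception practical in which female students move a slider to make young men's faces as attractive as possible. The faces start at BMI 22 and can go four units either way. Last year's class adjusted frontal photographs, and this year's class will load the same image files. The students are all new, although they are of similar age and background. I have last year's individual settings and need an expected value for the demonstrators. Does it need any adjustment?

Use last year's mean as it stands.

Borrowing an optimum becomes risky when the way the faces are displayed changes. Young men's faces shown as 3D models, in front and half-profile views together, tend to be set roughly one and a half BMI units heavier than frontal photographs. That is enough to erase an apparent preference for slimming from 22. Your two classes see the same frontal photographs, so there is no format difference to correct. A fresh group of similar raters should move the mean only a little, probably by a few tenths of a unit, although a small class will be noisier.

Average each of last year's students over her trials, then take the mean and standard deviation, s, of those averages. Give the demonstrators that mean, with an approximate 95% prediction range of ±2 × s × √(1/n₁ + 1/n₂), where n₁ and n₂ are the two class sizes. Label it as the expected setting for frontal photographs, and run the practical as usual.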